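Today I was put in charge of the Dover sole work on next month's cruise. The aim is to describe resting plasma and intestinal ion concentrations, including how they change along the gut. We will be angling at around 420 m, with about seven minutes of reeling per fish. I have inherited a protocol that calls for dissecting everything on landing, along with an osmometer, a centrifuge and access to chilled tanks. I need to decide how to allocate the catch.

My first instinct is that fresher is better, but each sole will already have been towed through 420 m of water. That probably forces some into the gut, and lacking a swim bladder is no protection. I would see salty, magnesium-poor fluid at the front and could wrongly credit absorption for the decline behind it.

Most of my fish must therefore go directly into aerated tanks at bottom temperature. The others will show me the post-capture state. I don't know how soon recovery is complete, so I will try days 10, 20 and 35 and check that the values settle. Nobody is to feed or handle them for four days before sampling.

For both groups, I will bleed, euthanise, note gut contents, empty each segment separately and spin off solids. My model needs group, segment, their interaction and a random fish effect.

I will compare gut with plasma osmolality in each sole, expecting near equality at rest. Anterior Na⁺ will give me a rough seawater fraction, (deck − recovered)/(seawater − recovered), so I must save some seawater. I will report the recovered values as resting, noting that I cannot exclude a pressure effect.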